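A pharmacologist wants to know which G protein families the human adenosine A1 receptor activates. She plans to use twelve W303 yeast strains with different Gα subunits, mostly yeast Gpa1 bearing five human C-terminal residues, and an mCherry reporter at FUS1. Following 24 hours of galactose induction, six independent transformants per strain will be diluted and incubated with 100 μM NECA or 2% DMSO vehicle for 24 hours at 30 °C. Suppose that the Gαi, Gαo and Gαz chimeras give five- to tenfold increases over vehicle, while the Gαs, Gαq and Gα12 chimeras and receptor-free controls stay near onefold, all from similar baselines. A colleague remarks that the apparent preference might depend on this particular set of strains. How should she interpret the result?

I first ask how the strains could manufacture this pattern. The chimeras carry only five human residues, so they lack some receptor contacts, and they may differ in abundance or coupling efficiency. That could reorder the responders or hide a weak interaction. To overturn the family preference, though, the Gαs, Gαq and Gα12 strains would have to be concealing coupling comparable to that of the responders.

I see little sign of that. A Gα that was poorly expressed or unable to hold Gβγ would raise basal FUS1 activity, yet the baselines are similar. This doesn't prove that every chimera can be activated, but it argues against gross defects. The C terminus is also a major determinant of selectivity, and the responses divide exactly along family lines, since Gαi, Gαo and Gαz belong together. That agrees with A1's established role as an inhibitor of adenylyl cyclase in mammalian cells.

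Could NECA or the solvent be driving the reporter independently? The vehicle comparison and flat receptor-free controls dispose of that.

I would therefore read the result as showing that A1 preferentially activates the Gi/o family, including Gz, with no detectable activation of the Gs, Gq or G12 chimeras even at a very high agonist concentration. The colleague's point limits the finer claims: she shouldn't treat fivefold versus tenfold as a ranking of native human subunits, or exclude weak secondary coupling in other cells. The family assignment stands.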